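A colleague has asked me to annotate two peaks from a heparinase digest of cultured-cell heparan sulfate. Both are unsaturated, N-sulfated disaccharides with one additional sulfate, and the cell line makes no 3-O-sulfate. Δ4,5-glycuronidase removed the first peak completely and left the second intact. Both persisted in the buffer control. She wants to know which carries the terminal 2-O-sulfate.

I need to decide whether survival means anything here. It is unreliable for 3-O-sulfated tetrasaccharides, which often escape glycuronidase even with an open 2-position. For those, I would use Δ4,5 2-O-sulfatase and check the ultraviolet maximum of untagged material.

Her compounds are ordinary disaccharides without 3-O-sulfate, so that concern does not apply. The enzyme's usual specificity holds, and the possibilities are few. Each compound has one O-sulfate to place, either at position 2 of the uronic acid or at position 6 of the glucosamine. The former blocks the enzyme, while the latter makes a good substrate. Loss of the first peak shows that the enzyme worked in that very tube, and the buffer control excludes spontaneous breakdown.

I will annotate the first peak as 6-O-sulfated with a free 2-OH and the second as 2-O-sulfated. After the routine retention check against our disaccharide standards, I can send her the annotated trace. There is no reason to spend her sample on another digestion.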